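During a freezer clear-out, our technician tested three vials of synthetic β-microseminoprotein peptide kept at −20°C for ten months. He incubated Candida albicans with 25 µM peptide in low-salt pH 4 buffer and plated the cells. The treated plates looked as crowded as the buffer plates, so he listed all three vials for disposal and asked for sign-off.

Premix each peptide with equimolar EDTA, 25 µM each, and repeat the assay before signing. Stored peptide can look dead, probably because it holds trace calcium that plain acidic buffer does not remove. EDTA can bring the killing back.

Score the mixture against EDTA alone, which can itself inhibit yeast: percent killing is 100 × (1 − mixture colonies / EDTA-only colonies). Recovery may be incomplete, so run fresh peptide with EDTA alongside. Approve disposal only after repeated failure, including with doubled EDTA, while fresh peptide kills and the matching EDTA controls do not.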